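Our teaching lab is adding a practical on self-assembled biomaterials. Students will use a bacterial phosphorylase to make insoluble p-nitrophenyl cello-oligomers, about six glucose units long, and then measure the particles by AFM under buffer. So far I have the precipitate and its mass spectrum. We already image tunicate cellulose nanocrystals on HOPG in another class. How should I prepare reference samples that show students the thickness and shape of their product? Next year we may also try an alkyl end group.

Put the oligomers on freshly cleaved, untreated mica, dry them overnight, and rehydrate them for imaging. Keep your HOPG for the tunicate nanocrystals.

The labelled oligomers appear as rigid sheets on mica, but graphite shows them as soft, rounded patches with streaks from poor tracking. The heights differ by only around half a nanometre. Your students could get the expected thickness, draw a circle, and never suspect that the surface had influenced their answer.

1. On the day before class, make an aqueous suspension of about 4 mg/mL and spread 60 µL across roughly 1 cm² of mica.
2. Let it air-dry at room temperature for 16 hours.
3. Wash it with deionised water and chase off the drops with a gentle flow of carbon dioxide.
4. Ring the mica with nail polish to hold the liquid, and allow it to harden.
5. Mount it and cover it with about 220 µL of 50 mM sodium acetate at pH 5.0.
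6. Scan in tapping mode with a soft, sharp probe (about 0.25 N/m, 5 nm radius). Use little force, as sheets can be dislodged.

Have students skip the tall heaps and draw several height profiles across each lone sheet. If these are hard to find, load less on every sample. The chains stand nearly upright, so six units at 0.5 nm each, plus the label, come to a little under 4 nm. A height of 8–10 nm points to two layers or longer chains. Ask them to compare trace with retrace and to scan each outline again. Phase is worth recording, but it reflects stickiness as well as stiffness.

Their reports should describe mica-bound, dried and rehydrated particles, because the effects of drying and of the surface itself are unresolved. This advice rests on limited, qualitative evidence. For the alkyl version, image one batch on both supports before choosing.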